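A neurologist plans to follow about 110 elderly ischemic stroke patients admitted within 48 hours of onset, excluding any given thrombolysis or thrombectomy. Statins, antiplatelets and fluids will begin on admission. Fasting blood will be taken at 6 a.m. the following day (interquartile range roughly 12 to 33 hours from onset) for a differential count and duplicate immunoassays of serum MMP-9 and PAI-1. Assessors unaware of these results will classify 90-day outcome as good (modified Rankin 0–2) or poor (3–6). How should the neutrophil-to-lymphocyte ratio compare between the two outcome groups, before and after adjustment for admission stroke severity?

I'll begin where the ratio is made. An infarct triggers sympathetic activity, cortisol release and inflammatory signalling. Neutrophils leave vessel walls and marrow for the circulation, while lymphocytes move out of the blood or die. Some neutrophils enter the brain, but far too few to offset that mobilization. Larger infarcts drive both changes harder and also cause more disability.

Next I follow those cells to the moment of sampling. Could different delays from onset distort the comparison? To erase or reverse it, the ratio would have to change steeply across the window, with the outcome groups sampled at substantially different times. Severe strokes may arrive earlier, but the response generally lasts for days, so samples at roughly 12 to 33 hours mostly fall within it. The fixed 6 a.m. draw also limits circadian variation. I expect some scatter, with the direction preserved. Less than a day of statins and antiplatelets should do little, and dilution by fluids cancels in a ratio.

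In the tube, the differential uses anticoagulated whole blood, so the clotting-related release that affects serum MMP-9 and PAI-1 does not touch it. When I reach the statistical model, though, the ratio shares information with stroke severity. Adjustment will remove that shared part, leaving whatever reflects early infection, frailty or injury that the severity score misses.

I therefore expect a higher ratio in the poor-outcome group, with medians of very roughly 3.5 to 5 against 2 to 3 and considerable overlap. After adjustment for admission severity, the association should shrink but probably remain positive, although with 110 patients its confidence interval may include no effect. Adding onset-to-sampling time as a covariate is a reasonable check that I would expect to change little.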